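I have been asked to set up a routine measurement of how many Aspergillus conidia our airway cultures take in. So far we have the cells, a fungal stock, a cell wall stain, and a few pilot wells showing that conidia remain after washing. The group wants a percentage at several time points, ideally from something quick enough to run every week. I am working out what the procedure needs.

Above all, I must establish where each conidium sits, using confocal z-stacks of cells with labeled membranes. Treating calcofluor-dim conidia as engulfed would be quicker, but conidia can turn out dim just from being cultured with epithelium. Cell-free wells harvested at the same moment would look reassuring while I counted surface spores as uptake.

So the calcofluor goes on before infection, purely as a locator, and serum stays constant. Every time point gets fixation followed by 30 minutes in fluorescent wheat germ agglutinin at 5 µg/mL. I'll capture the full cell volume and require complete enclosure in cross-section. I need 100–200 cell-associated conidia per well, three wells, and three independent repeats, with macrophages as my positive control. The figure I report is 100 × internal / (internal + surface-bound), which leaves out whatever washed away.

The staining problem is documented only narrowly, so a weekly flow assay might still work with our cells. First it would have to show bright external conidia, distinct populations, and agreement with my stacks, even early on when almost nothing is inside.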